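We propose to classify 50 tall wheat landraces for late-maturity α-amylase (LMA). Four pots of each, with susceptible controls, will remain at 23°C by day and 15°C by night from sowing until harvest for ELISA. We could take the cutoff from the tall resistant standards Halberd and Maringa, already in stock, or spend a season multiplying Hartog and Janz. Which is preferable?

Review: The first option trusts a resistance label to supply the baseline, and partly disabled systems can respond when pressed. For example, a nominally dead version of the kinase LKB1 still restores some functions to cells, probably because it is slightly active.

In these wheats, whose resistance lies at LMA-1 on 7B, the provocation is warm growth followed by a cool shock. That can raise their readings and let susceptible entries pass. Reports conflict, so anyone using a shock should check it locally and verify negatives such as Hartog and Janz in each run.

Your plants, though, stay in one regime throughout. Unshocked screening is how these standards were classified, and they remain suitable negatives for it, while susceptible tall wheats express LMA unaided. Use Halberd and Maringa, and sow this season.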